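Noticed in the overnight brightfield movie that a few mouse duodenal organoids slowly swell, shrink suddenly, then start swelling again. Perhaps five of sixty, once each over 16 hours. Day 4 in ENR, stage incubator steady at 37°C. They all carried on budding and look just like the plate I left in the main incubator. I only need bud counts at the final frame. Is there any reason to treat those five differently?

No, count those five along with the rest. Slow swelling followed by sudden deflation is normal behaviour for small intestinal organoids. The epithelium secretes ions and water into a closed lumen, pressure builds, and a brief opening in the wall lets some fluid out before it reseals. The fact that yours start swelling again shows that they have closed back up.

Five of sixty doing this once in 16 hours is unremarkable at day 4 in ENR. They kept budding and match the plate in the main incubator, so nothing suggests that the imaging harmed them. That other plate is almost certainly doing the same thing unobserved, and excluding the five would only remove the ones you happened to catch on camera.

The one practical consideration is that inflation can stretch a shallow bud flat, while a fresh collapse can leave folds that resemble buds. If any organoid is very swollen or has just deflated in the final frame, scroll back a few frames to check which protrusions persist. Otherwise, apply your usual bud definition to all sixty and use the counts as they are.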